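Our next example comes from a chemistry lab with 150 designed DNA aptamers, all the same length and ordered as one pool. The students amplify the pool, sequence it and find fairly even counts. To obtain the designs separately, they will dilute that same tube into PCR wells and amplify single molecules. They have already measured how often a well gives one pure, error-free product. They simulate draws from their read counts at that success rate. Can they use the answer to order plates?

Notice that the molecules going into the wells come straight from the tube that was sequenced. Whenever you forecast recovery, ask what happens to the material between counting it and sampling it.

If these students were ligating the pool into a vector, transforming bacteria and picking colonies, we would have reason to worry. Those steps can make some designs so scarce that extra picking hardly helps, even when all the inserts are the same length. We would then need frequencies from the plated transformants.

But their procedure contains none of those steps. Diluting a well-mixed solution samples molecules in proportion to their abundance, so the counts they already have describe the right population.

So yes, they can use the ordinary calculation. Call a design's read frequency p, and call the chance that a well gives one pure, correct product s. The chance of obtaining that design in N wells is 1 − (1 − s·p)^N. Average over the 150 designs, choose the N that meets the target, and order the plates.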